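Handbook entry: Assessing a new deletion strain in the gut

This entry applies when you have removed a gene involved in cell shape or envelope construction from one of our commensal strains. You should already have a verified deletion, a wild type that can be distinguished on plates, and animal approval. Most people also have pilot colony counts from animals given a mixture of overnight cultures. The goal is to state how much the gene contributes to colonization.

A competition result can depend on the growth phase of the dose. Some mutants look normal when stationary, and dosing them then can conceal a severe defect. Evidence is limited, so check each strain.

1. Measure both strains' length, width, and branching in each phase, in the dosing medium. Differences between phases make step 2 especially important.
2. Dose one cohort with both strains stationary and another with both exponential, because growth in the host may not reveal the weakness. Follow individual growth curves to allow for lag, and inspect each dose microscopically.
3. Equalize handling and plated counts, since shape affects optical density.
4. Calculate CI = (output mutant/wild type) / (input mutant/wild type) per animal, using its own inoculum to correct for uneven mixing. Compare log(CI) between cohorts.
5. Run broth competitions and short bile challenges from each phase to distinguish general costs from fragility.
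6. Record phase and sampling time with every CI. Conclude that the gene matters little in this model only when both cohorts are near one.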